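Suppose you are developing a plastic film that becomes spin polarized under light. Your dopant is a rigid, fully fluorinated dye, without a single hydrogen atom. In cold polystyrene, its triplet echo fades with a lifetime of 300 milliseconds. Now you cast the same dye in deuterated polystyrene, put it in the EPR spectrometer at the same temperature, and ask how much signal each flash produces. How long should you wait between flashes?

Most of you would keep the old timing, since the dye hasn't changed. But the host contributes to decay too. Your total rate is only about three per second, so if deuteration removes around one per second, triplets linger into the next shot. Allow roughly a third longer, say 400 milliseconds, and wait at least five of those lifetimes. That allowance is only a guess for this polymer, so remeasure the slow echo decay against delay after the flash in the new film, and set your timing from that.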